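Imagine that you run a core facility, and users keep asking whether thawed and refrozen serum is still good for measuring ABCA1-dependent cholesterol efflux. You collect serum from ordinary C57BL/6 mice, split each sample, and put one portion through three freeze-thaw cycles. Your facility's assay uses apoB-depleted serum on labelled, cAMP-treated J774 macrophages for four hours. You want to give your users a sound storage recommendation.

Picture the efflux as eleven coins, one for each percentage point in a typical total of 10-12%. How many belong to ABCA1? If you trained on human serum, you might say four or five. For mouse serum, bet on one, and allow for zero to two. Mice may have less pre-beta HDL, the lipid-poor acceptor, although that explanation is untested. Mature HDL keeps the total high through other routes, so freezing could ruin the activity you care about while the total looks fine.

Here is how you find that one coin. First, deplete each portion using 0.4 volumes of 20% PEG 8000, and make up medium with 2.8% supernatant, the equivalent of 2% serum. Second, prepare labelled cells both with and without 0.3 mM cpt-cAMP for 16-18 hours, and give every portion four hours on three or more wells of each.

Third, work out 100 times medium counts over medium plus cell counts, and take off each condition's own serum-free blank. Fourth, subtract the result without cAMP from the result with it. That gap, in percentage points, stands in for ABCA1, and you show it with both totals.

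Fifth, attach a standard error, sqrt(s1²/n1 + s2²/n2), with s for standard deviation and n for wells. Three wells a side and deviations of half a point leave you uncertain by 0.4, almost half your coin. Average negative gaps in with the rest. Sixth, let pilot scatter decide your numbers of wells and mice, and compare the storage treatments within each mouse, with mice as your replicates.

If a gap is nearly zero, consult your lipid-free apoA-I wells before blaming the cAMP. Their efflux should climb severalfold on induction. Finally, the one-coin rule has a narrow evidence base. Trust your own paired data over it, and don't extend it to other cells, other timings or human apoA-I transgenics.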